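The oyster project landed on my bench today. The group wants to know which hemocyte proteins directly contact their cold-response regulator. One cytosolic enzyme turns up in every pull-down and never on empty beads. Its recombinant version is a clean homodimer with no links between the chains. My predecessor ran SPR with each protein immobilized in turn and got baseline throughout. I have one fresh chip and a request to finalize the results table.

I can't write "nonbinder" yet. The regulator might grab lone subunits in lysate by their dimerization face, which stayed covered in both runs. I'll tether the enzyme by light amine coupling, log the response, and pulse 10 mM glycine for 30–60 seconds, working down from pH 3 toward 2. Once the signal in running buffer settles at half, I'll titrate the regulator again. Specific, dose-dependent binding keeps the hit, and another blank ends it. If the signal never halves, I'll write "unresolved." The precedent is slim, so I'll also inject an unrelated protein to catch acid-induced stickiness.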